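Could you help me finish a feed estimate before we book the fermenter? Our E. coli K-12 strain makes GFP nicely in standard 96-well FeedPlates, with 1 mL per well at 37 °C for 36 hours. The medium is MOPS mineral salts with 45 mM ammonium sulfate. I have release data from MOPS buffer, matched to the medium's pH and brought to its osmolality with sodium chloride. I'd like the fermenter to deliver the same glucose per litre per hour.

Those data would set your pump about twice as high as intended. You have 90 mM ammonium, well past the roughly 20 mM at which the standard plate's measurable delivery bottoms out near half. Glucose reacting with ammonia in the matrix is a possible explanation.

First, incubate your plates with sterile production medium. Next, assay three fresh wells at each of several times through 36 hours, weighing to correct for evaporation. Finally, fit mass = rate × time + intercept and divide the rate by the fill volume. Repeat this if you adopt the high-release silicone, which ammonium hardly affects.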